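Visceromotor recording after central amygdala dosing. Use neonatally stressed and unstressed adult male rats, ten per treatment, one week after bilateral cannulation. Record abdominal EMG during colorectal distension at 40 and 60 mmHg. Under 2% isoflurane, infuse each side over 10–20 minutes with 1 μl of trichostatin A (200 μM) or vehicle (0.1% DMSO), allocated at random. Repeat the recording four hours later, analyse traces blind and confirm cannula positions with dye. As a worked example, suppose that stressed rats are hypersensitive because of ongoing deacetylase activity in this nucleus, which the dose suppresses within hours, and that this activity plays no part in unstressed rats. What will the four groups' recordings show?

The drug effect is the change after trichostatin A minus the change after vehicle, within each rearing group. Anything else that differs between the two recordings must cancel in that subtraction.

Solvent, infusion and anaesthesia could each alter amygdala function. However, both treatments involve the same cannulae, volume and isoflurane exposure, and the solvent cancels provided the drug solution also contains 0.1% DMSO. That amounts to only one nanolitre of DMSO per side. The infusion is slow, and brief isoflurane anaesthesia should have worn off well before four hours. To obscure the result, the procedure would have to remove most of the hypersensitivity by itself, which is unlikely and would be visible in the stressed vehicle group.

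Repeated distension could also sensitise the colon, perhaps more in stressed rats, so this error need not cancel between rearing groups. It should cancel between randomly allocated treatments within each group, however, and any drift is likely to be modest beside the stress effect.

Before infusion, both stressed groups should therefore show larger EMG responses than the unstressed groups, with 60 mmHg evoking more than 40 mmHg throughout. Four hours later, stressed rats given vehicle should remain hypersensitive, while stressed rats given trichostatin A should fall towards unstressed levels at both pressures, retaining a normal graded response. Both unstressed groups should stay near baseline and resemble each other. The result is a stress-by-treatment interaction, with the drug reducing responses only in stressed animals.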